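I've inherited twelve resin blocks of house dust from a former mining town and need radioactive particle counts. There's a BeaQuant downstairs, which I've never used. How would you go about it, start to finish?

I'd count alpha-emitting spots on each polished face overnight and report particles per square centimetre of exposed dust. Mining dust usually owes its activity to the uranium and thorium series, and alphas give sharp spots on a very low background.

1. Show the blocks to the instrument's manager to check holder fit and arrange help with the first run. Agree handling with your radiation safety officer, and find any preparation records.
2. Label, orient and photograph each block. Surface air pockets can give weak false spots in samples thicker than about 100 µm, probably through charge buildup, so have bubbly blocks made into sections thinner than that if you can. Leave good polished faces alone. Otherwise, grind wet to contain the dust, through about P1200 and P2400, and finish with 3 and 1 µm diamond, removing as little as possible.
3. Clean the faces and dry them overnight in a desiccator, since moisture and loose grit cause discharges.
4. Mount the blocks flush with the holder, alongside blank resin and a known uranium-bearing section.
5. Purge with the facility's usual gas, normally neon with carbon dioxide, and load its alpha settings. Check that the reference gives a stable rate.
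6. Try one or two blocks for 24 hours. If the spots contain only a handful of counts, extend to two or three days, then use the same duration for all twelve.
7. Export the count maps to ImageJ and apply one spot size and threshold, chosen so the blank gives essentially no detections. Measure the exposed dust area from micrographs, since loading will vary.
8. Plot each spot's counts in about 25 equal time bins, fewer for faint spots. Real particles are steady within counting noise, air pockets tend to rise for hours and then plateau, and grit or electronic discharges tend to fade. Check doubtful spots for pits on your micrographs. Neither spectra nor rotating the block will reliably exclude pockets.
9. Report steady spot counts, area, thickness, duration, threshold and Poisson uncertainty, listing probable artifacts and unresolved spots separately. A count of 25 carries about 20% uncertainty, and 100 carries 10%.

Alphas reveal only the top few tens of micrometres, so add a beta run if you want deeper grains and can accept blurrier spots. If instrument time is scarce, CR-39 exposed for a few weeks is a cheap alternative. To identify the minerals, take your maps to SEM-EDS after all counting is finished.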